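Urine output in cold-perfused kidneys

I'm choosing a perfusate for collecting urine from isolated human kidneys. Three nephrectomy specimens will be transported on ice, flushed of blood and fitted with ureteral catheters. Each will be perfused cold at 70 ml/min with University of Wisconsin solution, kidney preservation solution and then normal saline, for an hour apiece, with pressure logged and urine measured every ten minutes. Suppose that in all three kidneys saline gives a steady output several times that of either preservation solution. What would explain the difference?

By the time perfusion starts, the kidney has lost its blood supply and been chilled, and its tubular pumps have nearly stopped. It reabsorbs little and has little vascular regulation, so what reaches the catheter is essentially passive filtrate, set by glomerular pressure minus the opposing oncotic and tubular pressures.

For the first two hours, its glomeruli see colloid. University of Wisconsin solution contains about 5% hydroxyethyl starch, as does kidney preservation solution, assuming you mean KPS-1. The starch largely stays in the capillaries and holds water there, leaving little net filtration pressure. When saline arrives, that opposition disappears, and the thinner fluid also passes more easily along the tubules.

Saline always comes last, so I would consider carry-over and deterioration. At 70 ml/min, each hour passes 4.2 litres through a vascular space of roughly tens of millilitres, so the previous fluid should largely clear within minutes, provided you change the reservoir. Residual starch would lower saline output, while retained tubular solutes could give only a fading diuresis. Neither fits a steady, several-fold increase.

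Deterioration would have to multiply filtration just at the second switch, then level off, in all three kidneys. That is unlikely after two hours in cold solutions designed to preserve them for much longer. Cells will swell during the saline hour, but that tends to raise resistance and compress tubules gradually. Your pressure log and ten-minute collections will distinguish such drift from a step at the changeover.

The likeliest explanation is therefore composition, chiefly saline's lack of oncotic pressure, with lower viscosity contributing. Higher output at equal or lower perfusion pressure would support this, and a brief return to preservation solution should bring output down again. Saline is the practical choice for collecting volume over a short run, but the extra fluid is ultrafiltrate and does not indicate better function or preservation.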